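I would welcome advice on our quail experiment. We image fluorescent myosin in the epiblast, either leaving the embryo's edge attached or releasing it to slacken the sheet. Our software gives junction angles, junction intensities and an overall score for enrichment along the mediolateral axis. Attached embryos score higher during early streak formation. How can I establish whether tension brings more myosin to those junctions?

Scores like yours arise from two things: how unevenly cells distribute myosin, and where the enriched junctions point. Tension can alter the second alone.

For stage-matched movies, regress each cell's junction intensities on cos2θ and sin2θ with an intercept, measuring θ from mediolateral. The respective coefficients, a and b, give strength, √(a² + b²), and misalignment, |½·atan2(b, a)|. Calculate both before averaging cells. Judge recruitment by strength and its rate of rise, and report misalignment separately. Results vary across systems, so test both in quail, with embryo-level confidence intervals.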